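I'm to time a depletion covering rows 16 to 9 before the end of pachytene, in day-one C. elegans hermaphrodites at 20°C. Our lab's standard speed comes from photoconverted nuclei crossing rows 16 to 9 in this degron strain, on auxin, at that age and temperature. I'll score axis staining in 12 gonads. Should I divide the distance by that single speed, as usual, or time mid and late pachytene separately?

One average for a changing process makes me pause, since it imposes its source's behaviour wherever it is taken. An RNA folding model trained on diverged sequences can overpredict pairing in identical ones, probably for a related reason. In the gonad, one row per hour hides a slowdown to about 0.8 and then 0.57, leaving later pachytene exposures a third too short.

But that requires a mismatch between source and application, and I have none. Our speed describes these very rows under these conditions, so it already includes their slowdown. Splitting the path would return the same total. I'll divide seven rows by our speed and add the usual depletion lag.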